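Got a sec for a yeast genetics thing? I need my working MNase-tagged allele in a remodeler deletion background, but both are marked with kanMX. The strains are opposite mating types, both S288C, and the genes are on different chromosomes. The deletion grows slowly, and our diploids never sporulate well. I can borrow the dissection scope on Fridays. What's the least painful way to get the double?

I'd cross them as they are and dissect. The shared marker is manageable because, in a tetrad with two G418-resistant and two sensitive spores, both resistant spores must be doubles.

1. Mate on YPD and select diploids using complementary auxotrophies. If there are none, pick zygotes after about four hours, or streak out and identify diploids by mating-type PCR.
2. Grow the diploid freshly on GNA presporulation medium, then move it to 1% potassium acetate with its required supplements. Aerate well at 23 to 25°C for seven to ten days, since S288C is slow. Starting on a Tuesday suits Friday of the following week.
3. Dissect about 24 tetrads. Roughly one in six should show the 2:2 pattern, and even 5% sporulation gives enough to find them.
4. Let the spores grow for four or five days, because the doubles may be tiny, then replica plate onto G418.
5. Confirm both loci by PCR and keep two or three independent doubles, freezing them promptly before suppressors take over.

If tetrads are too scarce, plate random spores on G418 and screen by PCR, including the small colonies. About a third of resistant spores should be doubles, but check mating type to exclude surviving diploids. If sporulation fails altogether, delete the remodeler directly in your tagged strain with natMX, using homology outside the gene and confirming that G418 resistance remains.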